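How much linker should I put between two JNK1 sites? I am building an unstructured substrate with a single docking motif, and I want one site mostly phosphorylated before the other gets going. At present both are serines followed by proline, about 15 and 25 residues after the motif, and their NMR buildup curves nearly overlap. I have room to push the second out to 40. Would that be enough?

Probably not. Tethering makes it natural to expect a large penalty for the farther site, but JNK1 shows little of one across roughly 13 to 43 residues downstream. The useful controls are the acceptor and its neighbours.

Leave the linker alone and change the intended late site to threonine, keeping its proline. Serine is the faster acceptor. Give the two sites equally efficient flanks, since a good context around the threonine can cancel or overturn that advantage. Keep both C-terminal to the docking motif, because upstream sites are strongly suppressed and may stay incomplete.

Next, fit each curve to p(t) = 1 − exp(−kt) and take r = k_fast/k_slow. When the early site is 90% occupied, the late one is at 1 − 0.1^(1/r). That means 68% for r = 2 and 21% for r = 10, so you need a large ratio.

Findings differ between laboratories, and the serine advantage is not fixed. Check it in your substrate by exchanging the two acceptors and seeing whether the lead follows the serine.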